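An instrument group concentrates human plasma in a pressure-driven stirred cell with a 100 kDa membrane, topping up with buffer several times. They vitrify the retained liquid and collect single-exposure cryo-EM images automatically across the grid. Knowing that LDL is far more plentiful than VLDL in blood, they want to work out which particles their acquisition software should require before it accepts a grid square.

The requirement follows from projection. Each image sums the full ice thickness t, so a particle of radius r overlaps approximately N = cπr²t molecules of a protein at number concentration c.

Undiluted plasma contains about 3.6 × 10⁻⁴ albumins per nm³. With r = 11 nm and t = 100 nm, about fourteen overlie each LDL.

Washing lowers c only for proteins that cross the membrane. Whether driven by pressure or spinning, a 100 kDa membrane retains immunoglobulins, fibrinogen and some albumin, so the grain persists.

A sphere's projected signal grows with its diameter. VLDL therefore stands out where LDL does not, whatever their abundance.

Accordingly, accept thin vitreous ice showing filled 30–80 nm spheres. Label 18–25 nm candidates putative, and treat small vesicles as occasional extras. A 35 nm size exclusion column removes the grain but depletes LDL too, so LDL sizing needs separate isolation or NMR.

This argument cannot give the fraction missed. Check masking by imaging equal amounts of purified LDL in buffer and in the retained liquid.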